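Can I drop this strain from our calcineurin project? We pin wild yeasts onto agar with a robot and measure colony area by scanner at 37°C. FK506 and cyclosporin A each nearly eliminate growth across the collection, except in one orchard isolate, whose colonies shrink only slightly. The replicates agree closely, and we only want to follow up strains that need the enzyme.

Keep it. Although the drugs use different binding proteins, both can leave calcineurin partly active in one isolate at doses that stop its relatives. Precise imaging cannot detect that, so a knockout will probably do more damage.

Make two independent knockouts in this isolate and in a sensitive one, then compare them with treated and untreated parents at 24°C and 37°C. Run shaken liquid curves too, since a knockout's remaining advantage on agar may vanish there. Evidence on the size of these gaps is sparse, so measure yours directly.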